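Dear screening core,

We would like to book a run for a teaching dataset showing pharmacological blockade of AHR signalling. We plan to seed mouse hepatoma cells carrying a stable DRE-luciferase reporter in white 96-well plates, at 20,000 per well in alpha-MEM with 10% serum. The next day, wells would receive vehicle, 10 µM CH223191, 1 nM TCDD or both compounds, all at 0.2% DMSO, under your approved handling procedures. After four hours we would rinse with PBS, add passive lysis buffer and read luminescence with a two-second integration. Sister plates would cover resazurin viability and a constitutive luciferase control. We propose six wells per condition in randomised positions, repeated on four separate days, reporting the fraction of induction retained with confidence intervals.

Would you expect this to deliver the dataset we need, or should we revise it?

The first thing to weigh is whether the antagonist can compete at these doses. TCDD at 1 nM should drive a strong, probably near-maximal response in mouse hepatoma cells, which could conceal weak antagonism. However, CH223191 is particularly effective against halogenated agonists such as TCDD, and 10 µM gives a ten-thousand-fold molar excess. Its weaker action against some other classes of AHR ligand does not matter here. Serum will bind some of each compound, but probably not enough to remove the effect, and partial blockade would still serve your purpose.

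Timing could matter because TCDD leaves the receptor slowly, so an antagonist added late might struggle. Your combined wells receive both compounds together, which lets them compete from the outset and makes pretreatment unnecessary. Four hours should allow enough luciferase to accumulate from a stable reporter, while leaving little time for differences in growth. The seeding density should also supply ample signal for a two-second read.

A fall in light could reflect toxicity or inhibition of luciferase rather than AHR blockade. The resazurin and constitutive luciferase plates address those explanations, and rinsing before lysis reduces compound carryover. DMSO is low and matched throughout. Medium can contain tryptophan-derived AHR agonists that raise the baseline, so CH223191 alone may read below vehicle. That would be interpretable, since your four conditions let you measure TCDD induction over the appropriate baseline with and without antagonist. A single dose pair cannot establish potency or a competitive mechanism, but you are claiming neither.

I would go ahead as planned. The remaining risk is mainly that some induction persists, which your fraction retained and its confidence interval will describe. I am fairly confident that this run will give you a clear teaching dataset showing strong induction and substantial blockade.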